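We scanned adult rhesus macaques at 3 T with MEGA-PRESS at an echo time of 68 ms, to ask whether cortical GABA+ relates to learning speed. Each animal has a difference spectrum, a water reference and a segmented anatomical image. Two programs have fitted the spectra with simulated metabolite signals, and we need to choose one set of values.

Editing yields GABA, roughly equal macromolecule signal at 3.0 ppm, and often an unexplained feature at 3.2 ppm. Locally, then:

fitted GABA ≈ GABA + macromolecules + feature − baseline − residual.

With a flat baseline and only metabolites modelled, a vanishing residual suggests that GABA has widened over all three, blurring differences between animals. So plot the components, and favour the fit whose GABA avoids 3.2 ppm without the baseline rising, even if peaks remain. This reasoning comes from humans, so check, numbers permitting, that uncorrected water-referenced values increase with the fraction of GABA-rich grey matter.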